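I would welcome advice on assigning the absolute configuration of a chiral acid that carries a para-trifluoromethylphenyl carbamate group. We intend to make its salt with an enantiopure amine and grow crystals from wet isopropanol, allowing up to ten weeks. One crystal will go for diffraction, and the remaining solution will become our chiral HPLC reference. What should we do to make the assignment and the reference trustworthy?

Set aside some dry acid now, so that you can confirm the compound survives the wait. A urea carboxylate salt with a trifluoromethylphenyl group ends up with COOH instead of CF₃ after weeks in aqueous ethanol. I am reasoning only by analogy for your carbamate, but a missed change would spoil both results. Routine disorder restraints could disguise oxygens as fluorines, and your reference peak would belong to another substance.

1. At harvest, obtain high-resolution negative electrospray spectra of the reserved acid, the liquor and a rinsed crystal. Look for a new signal at the parent mass minus 23.998 Da.
2. If the crystal shows only parent, refine CF₃, with disorder if needed, and assign the configuration against the known amine.
3. If it shows product, calculate a map without the terminal atoms. Try a planar carboxyl with its oxygens about 123° apart, then review proton positions and salt stoichiometry.
4. To obtain intact crystals, I would start with fresh acid, dry solvent and faster growth, then see whether CF₃ is retained.

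Prepare the HPLC reference from the reserved acid unless the liquor proves pure and unchanged.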